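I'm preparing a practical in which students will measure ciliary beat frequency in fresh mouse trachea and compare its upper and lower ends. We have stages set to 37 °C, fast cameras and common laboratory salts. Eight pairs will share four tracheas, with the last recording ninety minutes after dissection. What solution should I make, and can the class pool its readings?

Pooling readings taken at different times is risky if the specimen changes pace while it waits. Over a long day, this tissue does. In 150 mM NaCl, 4.15 mM KCl and 10 mM glucose it beats for twelve hours without added calcium, magnesium or buffer, but gains about a third in frequency, for no known reason. Without glucose it eventually slows.

That slowing takes longer than your class will. Warm saline containing potassium preserves normal function for two hours, and you finish in ninety minutes.

Dissolve 8.77 g NaCl and 0.309 g KCl per liter, and use it warm for dissection, holding and filming. You need neither glucose nor a drift correction. Have students record one second at about 300 frames per second, then pool the readings by mouse and region.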